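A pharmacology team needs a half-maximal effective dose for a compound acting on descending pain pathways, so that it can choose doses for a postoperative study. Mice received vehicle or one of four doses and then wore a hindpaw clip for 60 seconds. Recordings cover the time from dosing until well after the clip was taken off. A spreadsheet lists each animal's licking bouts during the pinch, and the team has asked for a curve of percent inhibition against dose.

An inhibition curve estimates analgesic potency only if less licking means less pain. Follow what a pinched mouse does as its response grows. With little pain, it mostly ignores the clip. With more, it licks. With an intense response, it shakes the paw, probably leaving fewer opportunities to lick. Licking can thus be low at both ends of the range, and a sensitizing compound could yield a convincing inhibition curve.

The two ends differ in shaking and in recovery. Sensitized mice keep licking for minutes once freed, whereas controls soon stop. Those measurements must come before the fit.

1. Define a baseline after dosing, the clip minute, and a fixed period after removal. Start with five minutes, and confirm in pilot controls that recovery finishes within it.
2. In every period, log when each shaking or licking episode begins and ends. Tabulate durations and bout counts.
3. Before comparing doses, specify shaking time during the pinch, licking during the pinch, and licking after removal as the main outcomes.
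4. Inspect the baseline for either behavior caused by dosing alone. Record jumps and escape attempts, and use an open field to look for impaired movement or hypervigilance.
5. Plot all three outcomes against dose. A dose that increases shaking and prolongs later licking has heightened the response, whatever happened to licking under the clip.
6. Fit analgesic potency only if responding declines without a replacement behavior or motor impairment. If one value is needed, use (shaking seconds + licking seconds − overlapping seconds) / observed seconds for the clip period. This fraction is unvalidated and can conceal a switch, so display its components.
7. Confirm the direction with another sustained stimulus, such as mustard oil, before selecting doses.

Evidence for the reversal is limited, and its mechanism is inferred. Look for it in your own bout timelines and in a plot of each mouse's shaking against its licking.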